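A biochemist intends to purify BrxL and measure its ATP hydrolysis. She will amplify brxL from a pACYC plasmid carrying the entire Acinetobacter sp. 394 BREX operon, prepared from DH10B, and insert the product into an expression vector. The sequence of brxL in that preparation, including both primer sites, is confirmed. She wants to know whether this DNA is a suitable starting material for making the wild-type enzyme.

The checks she needs follow from which bases can influence her measurement.

1. Protection against phage depends on the operon as a whole. Lost protection can therefore be assigned to one edit only on the assumption that everything else is intact.
2. That assumption can fail for complete BREX assemblies recovered from DH10B, where virtually all clones may be inactivated. Constructs for protection assays are thus best transformed directly into a host that maintains the active system and sequenced in full.
3. Her ATPase rate comes from a purified protein, whose coding sequence comes from a PCR product. That product copies only the region bounded by the primers.
4. Any mutation in the template must lie either inside or outside that region. The confirmed sequence rules out one inside, and one outside is never copied.
5. It follows that an intact operon and one broken in another gene would give her the same product. Changing hosts or reading the remaining genes could not improve it.

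She should use the DH10B preparation as her template and check the expression clone's insert for PCR errors as usual.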